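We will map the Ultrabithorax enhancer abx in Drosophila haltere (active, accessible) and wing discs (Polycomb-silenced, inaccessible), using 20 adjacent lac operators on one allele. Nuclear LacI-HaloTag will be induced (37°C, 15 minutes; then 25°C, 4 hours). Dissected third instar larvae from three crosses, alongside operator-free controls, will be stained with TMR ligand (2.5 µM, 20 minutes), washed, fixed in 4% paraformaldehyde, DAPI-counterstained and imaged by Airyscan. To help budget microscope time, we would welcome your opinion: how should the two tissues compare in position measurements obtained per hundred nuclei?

A position measurement requires a spot that stands out from unbound nuclear LacI-HaloTag, so the main question is whether Polycomb chromatin keeps the repressor off its operators in the wing. To reduce yield appreciably, occupancy would have to fall far enough for spots to disappear into that background. Twenty operators give a modest signal, so the margin is limited. However, Polycomb domains remain permeable to proteins of this size, and their nucleosomes transiently unwrap and exchange. LacI binds its operator very tightly and has about four hours to capture exposed sites. Low accessibility at the native enhancer therefore need not mean an unoccupied array. Some dimming is possible, but a somewhat dimmer spot still supplies a position.

Unequal labelling or optical access could also matter if one tissue received much less protein or dye, or lay much deeper. Both discs are thin epithelia that experience the same heat shock and the same cell-permeant ligand, and binding is established before fixation. Losses from folds, depth and nuclear background should vary more among fields and preparations than between tissues. The operator-free controls will show how often stray puncta pass the detection threshold.

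The two tissues should therefore give about the same number of position measurements per hundred nuclei, with one spot per successfully labelled nucleus, since only one allele is tagged and replicated sisters will usually be unresolved. Budget equal imaging time for equal numbers of nuclei, using the first stacks to establish the absolute yield. For the silent state, select wing disc proper nuclei, such as those in the pouch, because the overlying peripodial cells express Ultrabithorax.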